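How can a protein look twice as phosphorylated when its phosphorylated form hasn't increased at all? Just halve the total you divide by. The drug CHIR99021 can set this trap: besides blocking the enzyme GSK3β, it can reduce how much of it cells contain, and we don't know why. So whenever a reference differs between samples, you need to know what that difference would do to the result by itself.

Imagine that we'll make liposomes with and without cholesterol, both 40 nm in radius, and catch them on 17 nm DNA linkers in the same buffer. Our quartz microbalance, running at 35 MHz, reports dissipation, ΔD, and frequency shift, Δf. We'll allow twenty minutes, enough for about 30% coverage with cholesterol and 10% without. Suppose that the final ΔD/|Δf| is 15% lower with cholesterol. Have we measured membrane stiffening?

You'd like to say yes, since cholesterol often does stiffen membranes. But put ΔD where the phosphorylated protein was, and |Δf| where the total was. Our reference has tripled. Would ΔD triple too, if the liposomes were alike? It wouldn't. Tethered particles disturb the flow around one another, and their dissipation grows roughly as coverage^0.85, which here means about two and a half times. That accounts for the whole 15%.

On a blot, you'd switch to another loading control. That won't help us, since any faithful measure of coverage would triple as well. And the ratio keeps changing as |Δf|^−0.15 down to the lowest useful signals, so save linear extrapolation for particles adsorbed directly on the sensor.

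Start both signals from zero just before binding. Plot their logarithms against each other, and make sure that both slopes lie near 0.85. Then fit ΔD = a|Δf|^0.85 and compare a. If the slopes disagree, compare ΔD at one common |Δf|.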